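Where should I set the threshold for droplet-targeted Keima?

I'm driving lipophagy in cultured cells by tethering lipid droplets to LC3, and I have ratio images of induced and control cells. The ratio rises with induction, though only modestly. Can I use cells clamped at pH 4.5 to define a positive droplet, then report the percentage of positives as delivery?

That threshold could reject many delivered droplets. Heavy lipid loading can raise lysosomal pH, making detection worst in your induced sample. With a pKa near 6.5, Keima is about 99% in its acidic form at pH 4.5, but only 50% at pH 6.5.

Start instead from the 99th percentile of background-corrected I560/I440 in neutralized cells. Then, most importantly, test that cutoff in each condition:

1. Identify delivered droplets by three-dimensional enclosure, using tagged LAMP1 and a spectrally distinct lipid stain. Don't require LysoTracker, which also depends on acidity.
2. Measure the positive fraction of enclosed droplets, s, and of free droplets, b.
3. Convert the overall positive fraction, p, to lysosomal residence with (p − b)/(s − b). Where s and b are close, count enclosure directly.
4. Look for exocytosis through surface LAMP1 on intact cells and triglyceride in cells and serum-free medium after roughly six hours. Exported droplets escape any image count.

The evidence comes mostly from synthetic tethers and uncalibrated dyes. If your s is consistently high, a simple threshold is fine.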